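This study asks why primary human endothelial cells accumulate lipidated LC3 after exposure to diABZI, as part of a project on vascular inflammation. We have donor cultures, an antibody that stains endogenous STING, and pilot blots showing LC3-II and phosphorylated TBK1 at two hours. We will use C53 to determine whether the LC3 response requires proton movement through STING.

**Primary comparison.** We will compare loading-normalized LC3-II at two hours between diABZI alone and diABZI followed by C53 at Golgi arrival. Simultaneous dosing can hold STING in pre-Golgi puncta that still activate TBK1, so lost lipidation with intact phosphorylation could simply reflect failed transport.

**Dosing time.** Cultures fixed at 0, 30, 60, 90 and 120 minutes will be stained for STING and Golgin97. We will divide Golgi-overlapping by total STING intensity per cell and select the peak preceding LC3 puncta. C53 will remain present from then on. We will avoid pretreatment, which also produces puncta, and late dosing, which cannot undo saturated lipidation.

**Controls.** We will include vehicle, C53 alone and simultaneous dosing. Trapping has been seen in few lines and inconsistently across laboratories, so we will look for it in our cultures.

**Decision rule.** Reduced LC3-II will support channel dependence only if parallel confocal images confirm Golgi entry and exit under delayed C53. Lyso-pHluorin puncta should also be suppressed and phospho-TBK1 retained. We will report the evidence as pharmacological.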